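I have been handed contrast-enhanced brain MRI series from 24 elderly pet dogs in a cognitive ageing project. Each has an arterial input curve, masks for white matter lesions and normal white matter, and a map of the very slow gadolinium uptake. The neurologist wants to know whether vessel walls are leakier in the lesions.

Ordinarily I would run a paired test on the Patlak slopes, but that slope, PS, is roughly permeability times vessel surface. A region could score higher just by containing more vessel wall.

So I also need the intercept, plasma volume (vp). I will clear cerebrospinal fluid from the masks, fit each region's averaged curve, and plot PS against vp to check overlap, linearity and similar slopes. Then I will run `mmrm(PS ~ region + vp + us(region | dog), data = d)` and repeat it without vp. The neurologist gets regional vp, its effect, and both contrasts with confidence intervals.

Labs disagree on whether vp rises or falls in lesions and their rims, so I must check its direction in these dogs.

The unadjusted contrast describes leakage per tissue volume. An excess surviving adjustment would suggest leakier walls without proving it. If it vanishes, I cannot call the walls normal, because vp is not surface. Lesions can have fewer, wider vessels holding more plasma per unit surface, so adjustment could conceal a real permeability increase.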